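Read hastily, a high automated pollen score means healthy pollen. Yet some plant varieties carry stained blobs, probably expelled cytoplasm, which the software counts as extra living grains. Their viability comes out too high on every slide.

Biofilm measurements can mislead too. When viruses burst cultured bacteria, mutants that cannot make biofilm's sticky matrix may still clump, and a program that counts dark objects credits them with biofilm. Both methods accept a shape as proof of identity.

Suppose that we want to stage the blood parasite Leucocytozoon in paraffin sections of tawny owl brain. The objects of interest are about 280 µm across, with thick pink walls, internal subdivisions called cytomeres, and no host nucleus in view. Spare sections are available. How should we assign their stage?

Here too only form is on offer, and anything that shares the form will swell the count. The expected object is a megalomeront, a giant parasite stage within one host cell. Its mimic is a blood vessel packed with ordinary small meronts. Size limits can remove blobs and clumps, but these two overlap in size.

Before naming the stage, test whether the capsule is a vessel wall. Stain an adjacent section for smooth muscle actin, and look for a cellular lining, enclosed red cells and branches. If these agree, report an intravascular meront cluster. Reserve "megalomeront" for a parasite in one cell with a hugely enlarged nucleus, searching deeper sections, and leave the rest undetermined.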